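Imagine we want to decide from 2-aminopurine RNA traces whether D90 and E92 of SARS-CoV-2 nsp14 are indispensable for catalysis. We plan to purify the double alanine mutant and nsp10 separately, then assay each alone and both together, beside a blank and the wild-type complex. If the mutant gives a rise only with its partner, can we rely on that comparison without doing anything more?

For showing nsp10-dependent activity, yes. An ordinary RNase should work without the partner, so dismissing that rise as routine contamination would be a mistake. The pattern is real in one preparation at least, though labs using FRET or gels have found nothing, which is why you test your own.

For assigning roles to residues, you need more. Leftover mutant catalysis is the likely explanation, but a little stray wild type would look the same. So we'll remake the mutant on equipment that has never seen wild type, and repeat before calling either residue dispensable.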